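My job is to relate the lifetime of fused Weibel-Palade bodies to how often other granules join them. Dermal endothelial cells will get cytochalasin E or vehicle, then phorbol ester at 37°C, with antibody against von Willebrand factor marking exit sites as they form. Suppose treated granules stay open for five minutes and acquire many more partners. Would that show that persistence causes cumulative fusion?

I'd be watching only granules that my detection reagent had already seized. A reagent used on live material can impose its own behaviour, as when a heavy chase of unlabelled metal slows tracer loss from bacteria, possibly by inhibiting their overloaded cells.

Here the antibody would retain cargo whose release the drug already slows. Extra partners could come from that obstruction, and I would wrongly credit the time spent open.

In fact, in the endothelial cultures examined so far, the two come apart. Cytochalasin alone leaves granules open for minutes without increasing cumulative fusion. The large rise needs antibody too, probably because trapped cargo stalls clathrin-mediated retrieval.

So the answer is no. I'll cross drug and vehicle with antibody present or absent during stimulation, label after fixation without permeabilising, and score granule contacts in serial sections. Without antibody, I expect long-lived but separate granules. If the increase survives there, I'll examine whether the drug itself impairs release or retrieval.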